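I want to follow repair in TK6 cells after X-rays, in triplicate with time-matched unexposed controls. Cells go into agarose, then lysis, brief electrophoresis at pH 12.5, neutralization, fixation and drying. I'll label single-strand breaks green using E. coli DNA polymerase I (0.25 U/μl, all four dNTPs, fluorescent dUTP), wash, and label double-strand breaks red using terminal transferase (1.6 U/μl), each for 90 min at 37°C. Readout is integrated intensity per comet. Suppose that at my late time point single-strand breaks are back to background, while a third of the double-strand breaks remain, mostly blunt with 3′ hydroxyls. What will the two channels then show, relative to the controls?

Let's start with what these enzymes need. Their reputations as nick and end labellers come from clean duplex DNA, where almost every free 3′ hydroxyl is one we put there. We have alkali-treated DNA from cycling cells, so we should check how much of that carries over.

First, could polymerase I turn blunt ends green? It can chew back a few bases and replace them, occasionally inserting fluorescent dUTP, and imperfect reannealing may create a few primed sites. But a blunt end offers no template ahead, and with all four dNTPs present, the exchange stays near the tip. At a nick, translation can replace hundreds of bases or more. We have very roughly a dozen remaining double-strand breaks per gray, against hundreds to thousands of background nicks. Each end would need to take up more label than a nick to shift green appreciably, and it should take up far less. The ends also keep their 3′ hydroxyls, so terminal transferase can still tail them.

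Second, TK6 cells bring their own ends, particularly in S phase. Polymerase I moves nicks without sealing them, and terminal transferase can label some of these, although it prefers exposed ends. That matters early, when induced nicks greatly outnumber double-strand breaks. At our late point the excess nicks are gone, so this mainly raises the red baseline in both groups. A DNA counterstain lets us compare similar DNA contents, in case G2 arrest has shifted that baseline, and we should exclude apoptotic comets.

So we expect green at about control level and red above control, with the blunt breaks reported in the red channel. The red excess may be small at low doses. It also need not equal a third of the initial red excess, since that early signal can include labelled nicks.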